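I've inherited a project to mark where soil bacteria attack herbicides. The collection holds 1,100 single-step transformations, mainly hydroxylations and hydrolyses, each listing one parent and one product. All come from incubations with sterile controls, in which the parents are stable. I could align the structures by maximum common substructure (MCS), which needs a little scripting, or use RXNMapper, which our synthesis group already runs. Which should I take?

People will ask whether the changes are really biological, but the sterile controls answer that. The thing I keep returning to is that these records name only one of the starting materials. If part of an outcome comes from an unlisted source, an algorithm tracing its ancestry may settle on a listed lookalike, and then has to invent changes to get it there.

My unlisted sources are oxygen and water. The lookalikes would be carbonyl oxygens, such as those in any urea or amide herbicides in the collection. If one is mapped onto a new ring hydroxyl, I'll record an attack on the side chain too, and overstate how readily bacteria go for that linkage.

For drug metabolites stored this way, RXNMapper is markedly less often exact than MCS, and about three times as often only partly right. Mapping old atoms onto new ones is the probable reason. I couldn't have guessed the ranking from that reasoning, since LocalMapper faces the same gaps and equals MCS. It also comes from one database, so for soil transformations it is only a suspicion.

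I'll start with MCS and test the choice. That means labelling about 140 randomly drawn records by hand, running both methods, and tallying exact, partial and neighbour-only matches apart. Mere overlap won't count as success. If the problem carries over, RXNMapper should show an excess of partial matches, with parent oxygens mapped into the added groups, and I'll keep MCS for the full collection.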